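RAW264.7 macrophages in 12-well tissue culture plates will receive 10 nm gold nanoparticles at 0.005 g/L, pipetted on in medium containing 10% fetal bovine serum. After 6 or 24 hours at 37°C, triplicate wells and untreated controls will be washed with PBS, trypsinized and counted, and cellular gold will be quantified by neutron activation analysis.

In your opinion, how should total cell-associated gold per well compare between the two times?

I picture myself as one of these macrophages when the medium arrives. The gold particles are already coated in serum proteins, and at 10 nm they reach me mainly by diffusion. Minute by minute I drink medium and internalise whatever binds my surface, sending the gold to lysosomes, where it stays largely intact. At 5 µg/mL I am unlikely to be harmed, so I should still be feeding at 24 hours.

Could the tips and well walls take my dose first? That would erase the difference between times only if almost no free gold remained after six hours. Serum supplies several milligrams of protein per millilitre, roughly a thousand times the gold by mass, and quickly coats both plastic and particles. I would expect a modest loss, mostly early and shared by both time points.

Between the two harvests I will probably divide about once. My daughters split my gold, but both stay in the well and keep collecting more. Division can therefore flatten gold per cell without reducing the total. I may expel some particles, but with the supply still around me, export is unlikely to overtake uptake.

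At harvest, PBS removes loose particles, and a few minutes in trypsin leaves my lysosomal cargo in place. I do cling stubbornly to plastic, so some of my neighbours may be left behind. Recovery would have to be far worse at 24 hours to hide the accumulation, and a look at the harvested wells would reveal that. Neutron activation then measures my gold whatever state I am in.

I expect total cell-associated gold per well to be clearly higher at 24 hours than at 6, with untreated controls near background. My rough estimate is two- to fourfold, depending on growth and how much uptake slows, while gold per cell may rise much less.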